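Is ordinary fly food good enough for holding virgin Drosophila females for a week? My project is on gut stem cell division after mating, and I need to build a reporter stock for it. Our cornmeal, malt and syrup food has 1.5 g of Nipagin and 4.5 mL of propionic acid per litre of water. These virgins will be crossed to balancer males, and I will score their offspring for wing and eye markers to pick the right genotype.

Most people would simply use the standard food, and that is right here. On one facility's food of this recipe, vials of virgin females repeatedly develop a mucous surface film. That is a concern when the virgins themselves supply the baseline for gut cell renewal, because the film probably pushes renewal up.

Your virgins are only parents, and what you record is the genotype of their offspring. The rate of division in a mother's gut does not alter which genotype those markers identify. Hold the females as usual and set up your crosses.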